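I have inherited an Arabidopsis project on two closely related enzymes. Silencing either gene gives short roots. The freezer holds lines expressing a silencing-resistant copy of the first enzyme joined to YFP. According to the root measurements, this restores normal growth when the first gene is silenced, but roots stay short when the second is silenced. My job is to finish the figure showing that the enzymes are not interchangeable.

A fusion can work well enough to replace its own native protein and still be too impaired to replace a relative. So those normal roots tell me less than I would like. If the second enzyme's job takes more activity, or a contact that YFP blocks, I could get exactly these plants from interchangeable enzymes.

I need silencing-resistant, untagged copies of both enzymes, with a separate fluorescent seed marker for picking transformants. I will put each into both silenced backgrounds and grow them beside empty-vector, YFP-fusion and unsilenced plants. I also need a blot with an antibody against the enzyme itself, or I might blame YFP for low expression.

If the untagged first enzyme lengthens roots in both backgrounds, it can substitute at that dose, and the figure's message changes. If it accumulates well but repairs only its own background, while the second enzyme repairs the other, the claim holds for that direction and trait.

Evidence for this tag problem is slim, and I don't know its frequency in plants. These lines will check our case.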